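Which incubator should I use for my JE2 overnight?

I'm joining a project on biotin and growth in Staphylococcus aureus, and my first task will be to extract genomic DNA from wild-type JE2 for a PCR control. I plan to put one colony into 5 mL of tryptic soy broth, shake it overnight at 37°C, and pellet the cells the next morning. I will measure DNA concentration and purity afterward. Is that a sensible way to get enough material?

Yes, use the 37°C shaker. You may see others on your project working at 30°C, because temperature matters when measuring how much supplied biotin speeds growth. In biotin-depleted Tris minimal succinate, JE2 gets no detectable boost from 4 nM biotin at 37°C, while at 30°C its doubling time falls by about a third. Different labs get different results, so your colleagues should confirm that in their own strain and medium by comparing supplemented and unsupplemented cultures at both temperatures.

Your culture is only a source of DNA. You aren't comparing growth rates, so there is no difference for the warmer incubator to mask. Tryptic soy broth is also a rich medium that already supplies vitamins, and JE2 will grow densely in it overnight. Cooling it would just slow the accumulation of cells.

Pick a well-isolated colony, grow it as planned, and harvest the amount that your extraction kit recommends. Use a lysis step suited to staphylococci, such as lysostaphin treatment, and carry on with the preparation in the morning.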